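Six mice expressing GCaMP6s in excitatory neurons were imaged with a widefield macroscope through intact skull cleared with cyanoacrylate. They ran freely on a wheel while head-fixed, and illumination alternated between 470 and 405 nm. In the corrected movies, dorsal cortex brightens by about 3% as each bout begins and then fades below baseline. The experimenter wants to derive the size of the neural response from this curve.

Each recorded photon depends on light passing blood twice, going in and coming out. Write F = S × T, where S is fluorescence without absorption and T is transmission. For small changes,

ΔF/F = (F − F0)/F0 ≈ ΔS/S0 + ΔT/T0,

where zero marks baseline. Less blood raises T. Through cleared skull, running can change T enough to give a fast rise and slow decline of a few percent with S constant.

Subtracting a scaled reference leaves a residual R, which need not vanish, because 405 nm light is absorbed and penetrates differently. Thus corrected GCaMP ≈ calcium + R.

Calcium-insensitive GFP has no calcium term, so corrected GFP ≈ R, provided that preparation, expression pattern, optics, running speed and processing match. Therefore,

calcium ≈ corrected GCaMP − corrected GFP.

Record those controls and calculate this onset-aligned difference by region, bootstrapping mice and then onsets. Unequal brightness and background make it approximate, so accept only a clear excess. Replacing skull with glass largely removes the fast artifact but leaves the slow one, so R still needs measuring.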